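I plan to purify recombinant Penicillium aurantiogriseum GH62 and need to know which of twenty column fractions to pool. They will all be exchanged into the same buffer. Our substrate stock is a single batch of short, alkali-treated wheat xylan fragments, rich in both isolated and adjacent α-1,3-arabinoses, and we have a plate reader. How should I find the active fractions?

You have a selective enzyme meeting a mixture of forms, which makes totals read low whenever some forms go unrecognised. GH62 can leave arabinose in place beside a xylose carrying arabinose or methylglucuronic acid, where GH51 would remove it. Laboratories disagree on this, and you would need to check it with defined substrates if you were measuring the stock's arabinose content.

But you only want to locate the enzyme. Every fraction gets the same plentiful supply of isolated sites, so active fractions will release sugar whether or not the crowded sites survive.

Incubate equal volumes of each fraction with your stock for a fixed time, alongside a buffer blank. Measure free arabinose with a standard plate assay, and pool the fractions across the activity peak.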